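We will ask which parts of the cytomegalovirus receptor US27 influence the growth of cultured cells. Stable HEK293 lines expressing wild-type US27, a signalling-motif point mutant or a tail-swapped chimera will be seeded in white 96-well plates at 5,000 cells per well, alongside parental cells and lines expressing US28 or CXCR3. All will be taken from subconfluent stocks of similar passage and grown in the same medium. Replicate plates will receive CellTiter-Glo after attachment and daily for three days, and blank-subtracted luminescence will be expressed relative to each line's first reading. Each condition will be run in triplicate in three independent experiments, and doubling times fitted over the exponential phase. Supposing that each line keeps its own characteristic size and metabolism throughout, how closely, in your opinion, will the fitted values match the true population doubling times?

If the fitted doubling times were wrong despite tidy controls, the first suspect would be the conversion from ATP to cell number, since a receptor could make cells larger or more metabolically active. However, luminescence is cell number multiplied by signal per cell, and dividing by each line's first reading cancels that factor. A line with twice the ATP per cell gives the same slope on a logarithmic plot. Bias requires ATP per cell to change during the experiment, which the stated assumption excludes.

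A less visible fault would be a shift in assay response between days, caused by reagent ageing or plate temperature. It would affect every line together and leave triplicates tight. Over three doublings, a 10% drift would alter doubling time by roughly 5%, while largely preserving the ranking. Matched reagent aliquots and room-temperature equilibration should keep it that small.

Crowding could also flatten the last point. With doubling roughly daily, 5,000 cells become about 40,000, which approaches confluence but is generally within the assay's linear range. Fitting only the exponential phase already deals with this.

The fitted values should therefore match the true population doubling times closely, within roughly 5 to 10%, or an hour or two for a daily doubling, with no systematic bias from stable differences in size or metabolism. They will describe net growth, meaning division minus death, which is the quantity sought.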